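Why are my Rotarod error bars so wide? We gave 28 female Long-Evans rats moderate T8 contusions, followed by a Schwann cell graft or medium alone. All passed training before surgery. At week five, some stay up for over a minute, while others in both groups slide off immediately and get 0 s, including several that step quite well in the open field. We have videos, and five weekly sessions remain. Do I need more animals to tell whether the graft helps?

First find out whether those rats are trying. Zeros from animals that take weight-supported steps suggest refusal. If a fraction p refuses regardless of ability, a true mean m and standard deviation s become a mean of (1 − p)m and a variance of (1 − p)s² + p(1 − p)m². Group differences shrink by that same factor of 1 − p. Deleting all zeros would also mislead, by discarding your most impaired rats.

Fix your rules before the next session. Count forepaw grasp with effort to stay on as an attempt, and have someone blinded record it separately from time. Attempts keep their latency, even 0 s. Otherwise, rest the rat, check for pain, illness and cage-lid grip, and allow two retries. If it still makes no attempt, enter "refusal" and no time.

Average attempted trials, treating sessions without any as missing. Tabulate refusals by group and week, and say whether scoring them as zero changes your conclusion, since refusal could reflect impairment.

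Have two blinded raters code the existing videos, and label that analysis retrospective. The criterion is unvalidated and may reveal no graft effect, so keep open-field scores primary.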